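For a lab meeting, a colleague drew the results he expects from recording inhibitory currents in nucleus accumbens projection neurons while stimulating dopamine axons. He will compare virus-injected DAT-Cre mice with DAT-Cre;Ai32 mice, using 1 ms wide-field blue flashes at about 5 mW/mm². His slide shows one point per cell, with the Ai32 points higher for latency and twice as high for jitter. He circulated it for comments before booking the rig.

Each current begins after ChR2 has brought axons to threshold, spikes have reached the terminals, and transmitter has been released. Reporter expression, which is presumably lower, lengthens the first stage. Under a strong flash that stage probably remains repeatable, and summation over many axons smooths the residual variation. Jitter then comes mostly from the pathway, which both groups share.

His latency panel can stay, but the doubled jitter should go. A delay c that recurs on every sweep raises the mean while SD(L + c) = SD(L). He should proceed as follows.

1. Redraw jitter as equally low in both groups, with intermingled points. Keep Ai32 latency longer, and set the gap from pilot recordings.
2. Give both groups the same flashes, every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked.
3. Measure L from flash onset to current onset on each sweep. Take its mean and standard deviation for each cell, since an averaged trace hides the variability.
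4. Plot L against sweep number, because drift inflates jitter. The currents may shrink within minutes without their timing changing.
5. Compare the per-cell means and the per-cell standard deviations in separate Mann–Whitney tests, and report confidence intervals. Keep latencies separate by route even if other properties are pooled.
6. Before attributing a late onset to an extra synapse, compare it with a known monosynaptic connection recorded using the same route. Matching latency and low jitter support direct transmission.
7. If jitter rises or failures occur, vary the light power to test for marginal stimulation, and consider polysynaptic recruitment.

The evidence for similar jitter is modest, so a small difference remains possible, and his confidence interval will show how large it could be. He should not carry this prediction over to near-threshold light, sparse inputs or other opsins without checking.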